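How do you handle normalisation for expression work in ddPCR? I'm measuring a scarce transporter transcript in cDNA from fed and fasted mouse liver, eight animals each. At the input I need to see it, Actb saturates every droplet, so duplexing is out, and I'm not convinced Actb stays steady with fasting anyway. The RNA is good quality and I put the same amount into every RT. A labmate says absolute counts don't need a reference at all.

I'd normalise to the geometric mean of two or three moderately expressed reference genes, validated in your own samples. Your labmate is right that you don't need a standard curve, but ddPCR counts cDNA, and equal RNA input doesn't correct for differences in RT yield. I'd also drop Actb, since it can shift in fasted liver.

For the next run, I'd do the following:

- Screen four or five candidates, such as Tbp, Hprt, Hmbs, Ywhaz and Rplp0. Avoid Gapdh, which responds to nutritional state.
- Run a tenfold dilution series of pooled cDNA first, aiming for roughly 0.1 to 2 reference copies per droplet. Tbp is scarce enough that it may well duplex with your transporter.
- Run more abundant references in separate wells, diluted from the same cDNA, and multiply back. Pipette at least 5 µL when diluting to keep the error small.
- Test the candidates across all 16 animals. Compare fed and fasted copies per ng of input RNA, and use NormFinder with the groups specified, because geNorm can favour genes that shift together.
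- Aim for at least 100 positive transporter droplets per animal, which gives about 10% counting error. If you fall short, merge two or three wells, since too much RT mix can inhibit the PCR. Include no-RT and no-template controls, as a little background matters at this level.

Divide each animal's transporter concentration by its reference geometric mean, then compare the log2 ratios with Welch's t-test, using eight values per group. Report copies per ng of RNA alongside. If the two measures disagree, look for an RT batch effect or references that respond to fasting.

If no candidate holds steady, fall back on copies per ng, with a fixed amount of synthetic RNA spiked into fresh RTs to check yield. Do all 16 together from one master mix. Fasting also lowers the liver's total RNA content, so a change per ng isn't necessarily the same change per cell.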